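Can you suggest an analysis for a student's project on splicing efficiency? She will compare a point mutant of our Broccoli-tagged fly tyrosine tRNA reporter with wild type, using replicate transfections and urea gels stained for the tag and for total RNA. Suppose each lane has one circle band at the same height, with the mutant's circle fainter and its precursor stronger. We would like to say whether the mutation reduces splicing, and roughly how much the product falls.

That pattern supports reduced splicing, and she can measure it from the gel. Junction sequences are needed when a displaced circle or a doublet is being used to infer different cuts. In the tagged leucine reporter, both can appear without any detected junction change. Your circle would be a single band at the wild-type position, so there is no difference in migration to explain, and your claim is about amount.

1. Transfect the two constructs in parallel and harvest them together, so that the circles have equal time to accumulate.

2. Run equal amounts of total RNA, with mutant and wild type on the same gel. Include RNA from untransfected cells to identify background bands.

3. Wash and stain the gel for Broccoli, and choose an exposure at which no band of interest is saturated. Then image the total RNA stain for loading.

4. Measure the circle and precursor in each lane, subtract local background, and normalize to the loading reference. Dividing the mutant's normalized circle signal by the wild type's gives the relative amount of product.

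5. Calculate the circle-to-precursor ratio for each lane as well. Poor transfection or weak transcription would tend to lower both species, whereas less circle together with more precursor points to impaired processing.

6. Compare these values across the independent transfections and show their spread. Describe them as accumulated RNA levels, since a single harvest doesn't measure a reaction rate.

If the fainter circle and stronger precursor hold across replicates, have her report that the mutation reduces splicing, along with the measured drop in product. She can go ahead on the gel data without sequencing the junction.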